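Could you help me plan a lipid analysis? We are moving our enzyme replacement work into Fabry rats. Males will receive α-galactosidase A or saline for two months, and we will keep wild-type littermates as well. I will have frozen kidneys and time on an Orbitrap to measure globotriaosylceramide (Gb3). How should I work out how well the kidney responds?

Start by finding out whether all the Gb3 responds alike. In male Fabry mice given 0.3 to 1 mg/kg for eight weeks, non-hydroxylated kidney Gb3 falls, while forms with one or two extra hydroxyls hardly move. Roughly half the total stays behind, so the total alone conceals how far the responsive part has dropped. The cause is unknown, and the pattern is not established in rats, so check it in yours as follows.

1. Extract all three groups with an internal standard, and measure protein in each homogenate.
2. Collect high-resolution positive-ion scans over m/z 750–1600, and match protonated Gb3 ions within 2 ppm.
3. Assign each species zero, one or two extra hydroxyls. Ordinary d18:1/16:0 Gb3 has zero, and each extra hydroxyl adds 15.9949 Da.
4. Quantify against the standard, divide by protein, and add up each class for every rat.
5. Express each class and the total as a percentage of the corresponding mean in saline-treated Fabry rats. Also divide each class by the treated animal's total to find its share of what remains.
6. Show the wild-type values beside these. Healthy kidney contains Gb3, so some of the remainder may be normal.
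7. Regroup the species by chain length and unsaturation, to see whether any persistence really follows hydroxylation.

Then let your rats settle the readout. If the hydroxylated classes are small or fall in step with the rest, use the total. If plenty of non-hydroxylated Gb3 is left, look into dose and delivery. If the hydroxylated classes are large and unmoved, report them separately and first try judging the response on the non-hydroxylated sum, with the total next to it.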